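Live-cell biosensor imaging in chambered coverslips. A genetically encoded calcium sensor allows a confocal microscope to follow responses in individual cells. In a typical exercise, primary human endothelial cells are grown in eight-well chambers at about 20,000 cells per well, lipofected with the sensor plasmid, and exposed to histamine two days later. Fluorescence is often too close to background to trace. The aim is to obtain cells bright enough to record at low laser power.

Most people first add more plasmid. This helps erratically, probably because cytosolic DNA activates TBK1/IKKε signaling that suppresses expression. Instead, use 2.5 µg DNA per million cells, here 50 ng, and add the kinase inhibitor MRT67307 to 5 µM in complete medium just before the complexes. Rinse after 4 hours and **reapply the inhibitor until 24 hours**, since shorter exposure during lipofection alone fails. Wash it out a day before imaging. Total protein may rise four- to fivefold, but that estimate rests on immunoblots, so check brightness against an untreated transfection.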